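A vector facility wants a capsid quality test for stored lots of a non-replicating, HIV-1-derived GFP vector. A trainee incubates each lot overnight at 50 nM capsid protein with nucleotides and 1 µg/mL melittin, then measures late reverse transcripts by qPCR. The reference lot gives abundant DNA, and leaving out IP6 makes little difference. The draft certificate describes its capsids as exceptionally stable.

Question 1. Does the result justify the certificate?

It does not. Melittin can admit nucleotides at doses too low to make synthesis depend on IP6. At this input, that may happen below about 2.5 µg/mL, possibly because remaining envelope holds the core together. Ordinary capsids could give the same result.

Question 2. What should the trainee check?

She should omit dNTPs to confirm that the signal is new DNA rather than carried-over plasmid. She should then test 1, 2.5, 5, 10 and 20 µg/mL melittin, each with and without 40 µM IP6, keeping vector input constant and including a melittin-free control. If higher doses reduce late DNA only where IP6 is absent, the original dose probably disrupted the membrane too little.

Question 3. Which dose belongs in the routine test?

She should divide supplemented by unsupplemented late copies and pick a dose where that ratio plateaus high while supplemented yield stays strong. A background-level denominator gives only a lower bound. Around 10 µg/mL is a sensible first guess, but the threshold rests on slender evidence and must be established for this vector preparation.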